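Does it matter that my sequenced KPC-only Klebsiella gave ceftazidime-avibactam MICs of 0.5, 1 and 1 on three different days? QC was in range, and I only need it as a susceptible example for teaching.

No, that is normal reproducibility. MICs are expected to vary by one doubling dilution either way, so 0.5, 1 and 1 mg/L are effectively the same result. All three are well below the susceptible breakpoint of 8 mg/L used by both CLSI and EUCAST, with avibactam fixed at 4 mg/L, and they fit a KPC-only isolate. With QC in range, there is nothing to repeat.

Go ahead and use it, listing the MIC as 1 mg/L and telling students to expect 0.5 to 2. Your three readings also make a handy illustration of why a single dilution's difference shouldn't be overinterpreted. If there is room, put ceftazidime alone alongside the combination so they can see how much activity avibactam restores.

For each class, grow it fresh from frozen stock, since repeated subculture can lose the KPC plasmid and spoil that comparison.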